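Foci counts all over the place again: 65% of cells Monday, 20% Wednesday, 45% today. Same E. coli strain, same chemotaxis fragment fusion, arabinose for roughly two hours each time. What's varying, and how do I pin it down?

My bet is uneven induction. Arabinose at subsaturating doses switches cells on all or none, and the fraction responding shifts with growth phase and timing. Check your existing images: if cells without foci are dim, it's expression. If equally bright cells differ between days, suspect culture density, time on the pad or scoring.

Next, run three fresh colonies in glycerol medium without glucose. Dilute overnights 1:200, induce at OD600 0.2 for exactly two hours with 0.002, 0.02 and 0.2% arabinose, and image within ten minutes of mounting. Take short z-stacks, score 200 cells each with one threshold, and repeat another day.

If expression stays patchy, move to an IPTG-inducible vector in a lacY mutant. If only the brightest cells have foci, check phase contrast for inclusion bodies, which mimic polar chemotaxis clusters. If there are none and your tag is mCherry, weak tag self-association may be helping the fragment cluster, so compare monomeric and dimerizing superfolder GFP fusions at similar expression.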